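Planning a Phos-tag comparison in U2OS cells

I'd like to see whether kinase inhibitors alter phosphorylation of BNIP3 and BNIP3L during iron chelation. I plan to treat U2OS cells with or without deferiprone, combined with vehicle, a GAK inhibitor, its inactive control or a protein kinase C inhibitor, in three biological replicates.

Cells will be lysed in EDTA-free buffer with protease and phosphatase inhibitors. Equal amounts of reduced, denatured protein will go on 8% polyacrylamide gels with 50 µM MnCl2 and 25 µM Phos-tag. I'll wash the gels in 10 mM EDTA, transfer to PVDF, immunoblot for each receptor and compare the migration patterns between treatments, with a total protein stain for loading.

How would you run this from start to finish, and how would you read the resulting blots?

Deferiprone is a chelator and could in principle disturb the manganese that Phos-tag needs. Rinsing the cells leaves too little to matter, however, and the lysis buffer is already free of EDTA. Salt and phosphate-like inhibitors can distort lanes, so all samples should share one buffer.

SDS and reductant may leave these particular proteins incompletely dissociated, because both form SDS-resistant transmembrane dimers. Dimers or cross-reacting proteins could therefore pass for slow phosphorylated forms. This is plausible for individual bands but unlikely to explain the whole pattern. Such bands also appear on an ordinary gel, whereas phosphorylation shifts are enhanced by Phos-tag and collapse with phosphatase.

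Deferiprone also strongly induces both receptors, so a darker slow band may simply reflect more protein. A total protein stain cannot correct for that, but comparing band fractions within each lane can.

To run the experiment, treat for about 24 hours with matched vehicle, rinse in cold Tris-buffered saline and lyse on ice. Prepare one extra sample without phosphatase inhibitors and incubate it with and without lambda phosphatase. Reduce and heat all samples identically, then load roughly 20 to 30 µg on the Phos-tag gel and an ordinary gel. Keep prestained markers away from samples, and stop before the dye front leaves, since the monomers run quickly at 8%. Wash two or three times for ten minutes in transfer buffer with EDTA, then once without it. Wet-transfer to PVDF, stain for total protein, block in BSA and probe each receptor separately.

The plan should give an interpretable comparison. Quantify phosphatase-sensitive bands as a fraction of each receptor's signal at unsaturated exposures, mainly among deferiprone-treated lanes. A shift toward faster forms with an inhibitor, absent with vehicle and the inactive control, indicates reduced phosphorylation, though not a direct kinase-substrate relationship. An unchanged pattern means no resolvable change.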